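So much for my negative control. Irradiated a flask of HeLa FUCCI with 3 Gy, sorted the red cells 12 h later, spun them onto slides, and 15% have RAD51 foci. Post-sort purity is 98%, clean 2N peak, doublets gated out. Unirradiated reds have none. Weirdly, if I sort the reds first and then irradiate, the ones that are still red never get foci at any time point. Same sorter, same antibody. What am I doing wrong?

Probably nothing. The two experiments select different cells. Sorting first gives you cells irradiated in G1. Twelve hours after irradiating a whole flask, many original G1 cells have moved on, and the reds include daughters of cells hit in S or G2 that escaped arrest and divided. Your foci most likely mark damage resected or loaded with RAD51 before that division. Those daughters really are red and 2N, so purity checks won't flag them.

To test it, pulse with 10 micromolar EdU for 30 minutes before irradiation, wash, and sort as before. EdU-positive reds came from S phase. G2 cells won't label, so give a parallel flask and a sham 50 to 100 ng/mL nocodazole from an hour before irradiation until harvest. If RAD51-positive 2N reds disappear when division is blocked, the foci were probably inherited. An arrest this long can itself cause damage, so confirm by filming unblocked cells and staining to see whether the positive reds divided. Start with extra cells for the block, as few reds will remain, and look for micronuclei on your existing slides as supporting evidence.

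If the foci survive the block, check for early S cells, which retain red signal and look 2N. An EdU pulse just before harvest will identify them, and a tighter green-negative gate should remove most.

For your negative control, sort first and score the cells that stay red, or fix 2 to 4 h after irradiation with the same nocodazole block, since damaged cells can reach G1 even within 2 h. Use green cells as the positive control, including in nocodazole.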